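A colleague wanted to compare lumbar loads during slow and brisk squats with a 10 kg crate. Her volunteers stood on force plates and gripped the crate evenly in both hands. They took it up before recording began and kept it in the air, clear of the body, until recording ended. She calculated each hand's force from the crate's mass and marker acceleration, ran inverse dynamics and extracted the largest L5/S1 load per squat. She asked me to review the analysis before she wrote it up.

Her approach is sound. Hand forces derived from mass go wrong when a shelf or table supports part of a load that the model has already given to the hands. In a lift between surfaces, this affects the first and last quarters of handling, where spinal peaks can come out up to about 25% too large and too close to pickup or placement. Such peaks need checking against measured hand forces or the maximum pelvis residual, since an average can look fine.

Her crate, however, was in the air for the entire recording. The hands were its only support, so F = −(m/2)(a − g) applies to each hand throughout, with m the crate's mass, a its acceleration and g the gravity vector. The acceleration term already accounts for the brisker movement of the crate.

She should keep the full curves and compare the peaks as planned. Agreement between modelled and measured loads varies across labs, so I suggested only the routine check that peak and root-mean-square vertical pelvis residuals are below 5% of the corresponding net external force values.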